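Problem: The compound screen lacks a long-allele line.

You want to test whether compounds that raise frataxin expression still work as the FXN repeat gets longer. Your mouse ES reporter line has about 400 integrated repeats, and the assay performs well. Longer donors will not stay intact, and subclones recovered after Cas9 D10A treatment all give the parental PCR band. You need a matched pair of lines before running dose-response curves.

**Likely cause:** Nick-driven expansion is a C9orf72 behaviour that has not been observed at FXN or TCF4.

**Remedy:** Switch to wild-type Cas9 ribonucleoprotein and cut once, about 15 bp from the repeat. Tracts usually survive unchanged, and roughly one clone in thirty gains upwards of 100 repeats. Screen 200–300 colonies, confirm candidates by long reads, and test compounds on an expanded clone and a cut but unexpanded sibling.

**Check:** This rate is tentative, and other groups have had mixed success. Measure it on one plate before scheduling the screen.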